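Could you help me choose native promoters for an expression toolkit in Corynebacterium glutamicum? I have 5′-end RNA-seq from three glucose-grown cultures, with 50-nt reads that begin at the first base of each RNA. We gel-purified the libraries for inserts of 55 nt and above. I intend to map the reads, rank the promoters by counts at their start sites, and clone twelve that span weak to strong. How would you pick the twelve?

Libraries like yours come from a mixture of long and short fragments, and a gel only enriches for the long ones. Half the reads may still run into 3′ adapter. End-to-end mapping would reject most of those, demoting promoters that yield short products, so settle the counts before ranking.

First search the raw reads for adapter and plot its starting position. Remove it, preserve every 5′ base, note the insert length, and map both the clipped and the intact reads. For those still unplaced, try successively shorter exact 5′ prefixes, accepting the first match and going no lower than about 15 nt. You can omit that rescue if adapter is scarce and almost everything maps whole.

Give each promoter three counts: full-length reads, short inserts followed by adapter, and other rescued prefixes. Choose your twelve across the range of full-length counts, and confirm their order with uniquely mapped reads. Be wary of candidates dominated by short inserts, whose totals could overstate useful expression. They might be making abortive transcripts, but that is uncertain, so check their output with a reporter.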